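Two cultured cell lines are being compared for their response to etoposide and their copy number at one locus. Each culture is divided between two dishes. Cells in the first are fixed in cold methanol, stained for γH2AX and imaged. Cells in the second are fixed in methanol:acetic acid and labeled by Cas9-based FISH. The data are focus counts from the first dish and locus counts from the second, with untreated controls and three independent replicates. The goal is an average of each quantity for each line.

Start from what produces a counted focus. The phosphorylated histone must be present, remain through fixation, bind antibody and exceed the detection threshold. Approximately,

observed foci = true foci × fraction retained × fraction detected.

When methanol:acetic acid reaches cells before their antibodies, it extracts histones and the retained fraction collapses. That is why measuring both signals in one cell calls for finishing the immunostaining before adding acid.

Here, the cells supplying γH2AX counts receive only methanol. The acid goes into a separate dish whose readout is DNA, so it cannot affect the retained fraction in the equation. No reordering or correction is needed.

The ordinary calculation therefore applies. For each line and replicate,

induced foci = mean treated count − mean untreated count.

Average these differences across replicates, and summarize locus counts separately. Use common thresholds, and treat the replicate as the unit of comparison. Staining performance varies between laboratories, so make the routine check that a known damaging dose gives clear foci in both lines.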